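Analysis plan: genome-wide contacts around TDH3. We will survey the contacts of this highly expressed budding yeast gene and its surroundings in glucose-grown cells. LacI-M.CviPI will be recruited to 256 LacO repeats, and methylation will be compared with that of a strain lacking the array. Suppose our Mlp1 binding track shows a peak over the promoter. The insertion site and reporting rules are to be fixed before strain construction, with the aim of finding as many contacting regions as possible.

Placement. The array will go about 6–9 kb from the nearest Mlp1 peak, with distances checked in both directions along the chromosome. These peaks mark nuclear pore attachments. A promoter insertion would fall within about 3 kb of one, where a viewpoint yields several-fold to over tenfold fewer long-distance contacts than it does at the planned offset.

Labelling and counting. Both strains will receive 2 nM β-estradiol for two hours. Contacts beyond 30 kb or on other chromosomes will be tallied as long-distance. Local contacts will be tallied separately and will not be taken as evidence of good placement, because they remain fairly steady at either position.

Interpretation. The gain in contacts comes with lower specificity. Many will be pore-associated regions that unrelated viewpoints also detect, and they will not be described as previously missed TDH3 partners. Any comparison with another locus will take account of each array's distance from its nearest attachment.

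Reporting. Every table and figure will attribute the contacts to the array's insertion coordinate.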